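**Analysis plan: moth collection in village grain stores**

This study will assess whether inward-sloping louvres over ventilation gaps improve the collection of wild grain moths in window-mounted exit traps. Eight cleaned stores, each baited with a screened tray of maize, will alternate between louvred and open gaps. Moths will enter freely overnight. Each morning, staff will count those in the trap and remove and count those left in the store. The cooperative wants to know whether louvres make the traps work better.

The primary outcome will be moths trapped per store-night, T. We will also tabulate moths left inside, R, and T+R. The share T/(T+R) will be secondary, because louvres could obstruct arrivals, and a decline in R alone can lift that share by some 20 percentage points. Alternating the treatments does not remove this ambiguity.

Each count will be analysed by negative binomial regression on configuration, store and date, giving louvred-to-open ratios with 95% intervals. No mechanism will be proposed until these rules have been applied.

- If T increases and T+R is maintained or increases, diversion will be considered plausible.
- If T is similar or reduced and R declines, we will attribute the higher share to fewer moths found inside and state that improved capture is unproven.
- If T+R declines, restricted entry will be listed as a possible, unmeasured cause.

A wide interval for T will be reported as leaving a benefit open. Evidence on such barriers comes from mosquito huts and varies among research groups, so the analyst should check for the pattern in these stores without presuming that it carries over.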